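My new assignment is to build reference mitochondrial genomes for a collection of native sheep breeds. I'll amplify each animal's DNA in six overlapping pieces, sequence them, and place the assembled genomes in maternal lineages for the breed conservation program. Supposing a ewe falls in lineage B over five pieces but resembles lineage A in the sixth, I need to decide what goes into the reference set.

An assembly like this is stitched together from separate reactions, and nothing in the stitching guarantees that they all had the same template. In human mtDNA, the discordant fragment is usually the wrong one, but it can be the only one that matches the stock. Repeating it then succeeds and leaves five wrong fragments in place. That is established for human genomes. I can't assume sheep are exempt, so I'll start with the human procedure and let fresh reads be the check.

First, I'll identify the two lineages that together explain the variants, and map every extra or missing variant to its fragment.

Second, I'll weight the conflicts. Most coding transversions and indels get 3, and ordinary coding transitions and spacer indels get 2. Most coding hotspots and ordinary control-region changes get 1, control-region hotspots get 0.5, and unstable control-region repeat lengths get 0. Leaving out private variants, I'll total the conflicts against each lineage and take the smaller sum. In humans, 6 or more strongly indicates a mosaic, though sequencing artifacts can score that high. A misleading majority can score less, so I'll investigate from 3, a threshold with an undetermined false-alarm rate. For sheep, the score will only guide which animals I examine.

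Third, I'll compare raw reads where the odd piece overlaps its neighbors. Disagreement at lineage markers points to different templates.

Fourth, I'll re-amplify and sequence the entire odd piece from the ewe's stock DNA, with a blank, covering the overlaps because they can expose a wrong neighbor.

Fifth, and most important, I'll retest from stock a majority segment that separates A from B, since the overlaps may contain no markers.

If the odd piece turns into B and the majority holds, I'll replace that piece. If both reproduce, I'll assess the variants as the ewe's own. If fresh reads contradict the majority, I'll resequence her whole genome before giving her a lineage.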